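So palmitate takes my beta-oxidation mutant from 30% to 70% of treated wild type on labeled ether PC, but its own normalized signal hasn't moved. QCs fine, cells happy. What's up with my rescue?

Your wild type has probably dropped, and ether PC may be hiding a real rescue. If the mutant's signal is unchanged, going from 30% to 70% means treated wild type fell to about 43% of its untreated value. Plot the normalized signals for all four groups separately to confirm it, and check that both percentages came from the same experiment.

Then look at labeled ether PE in your existing data. Palmitate can lower labeled ether PC in wild type and leave it flat in a beta-oxidation mutant, even while restoring the mutant's ether PE. Assuming you're labeling with heptadecanol, use PE(O-39:7), normalized to your PE standard and protein, minus the no-label background. Cell lines may differ, so check that it's abundant and other labeled ether PE species agree. Report PC(O-37:4) separately, since a sum would understate the recovery.

Why PC falls is unsettled. If palmitoyl diacyl PC rises while other PC species fall, suspect a shift in PC composition before reduced synthesis. Extra BSA delivered with the palmitate could also reduce label uptake. Tracer dilution by palmitate-derived hexadecanol is probably minor, and either of those should affect PE too.

Next time, run both genotypes with 0, 25, 50 and 100 µM palmitate at constant BSA and solvent, and express everything relative to vehicle-treated wild type. If it's still ambiguous, carbon-13 palmitate will show whether it's supplying the ether chain. Call it rescue only if the mutant's own labeled ether PE rises, and compare that level with both untreated and treated wild type.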